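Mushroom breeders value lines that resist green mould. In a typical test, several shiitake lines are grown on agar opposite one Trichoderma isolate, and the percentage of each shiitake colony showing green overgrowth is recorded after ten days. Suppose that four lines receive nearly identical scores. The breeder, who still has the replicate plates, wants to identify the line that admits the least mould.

Mould hyphae carry DNA whether or not they are visible. Equally green colonies can hide different amounts of Trichoderma, packed densely or running underneath along the agar. Therefore, remove each shiitake colony completely, with its overgrowth and underside. Weigh and homogenize it, extract a weighed portion, and run absolute qPCR with Trichoderma-specific primers and known standards. Scale copies per reaction up for dilution and for the fractions of extract and harvest used. Compare lines by log10 copies per colony. Invasion routes vary among hosts, so section spare plates to check shiitake.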